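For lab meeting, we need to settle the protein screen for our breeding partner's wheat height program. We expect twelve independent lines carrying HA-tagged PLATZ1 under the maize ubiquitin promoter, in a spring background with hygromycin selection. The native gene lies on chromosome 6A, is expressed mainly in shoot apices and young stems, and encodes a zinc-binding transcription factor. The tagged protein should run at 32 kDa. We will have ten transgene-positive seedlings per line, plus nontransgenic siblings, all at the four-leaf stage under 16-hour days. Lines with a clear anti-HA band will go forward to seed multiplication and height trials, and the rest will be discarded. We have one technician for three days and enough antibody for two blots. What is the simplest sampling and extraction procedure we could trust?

The easiest screen would be a leaf snip ground in SDS sample buffer, since the maize ubiquitin promoter is strongly active in leaves. Because you will discard negatives, though, what matters is whether a useful line could give a blank lane.

The promoter drives transcription but cannot guarantee that protein accumulates. PLATZ1 normally works in apices and young stems, and it might be unstable in mature leaf without its usual partners. That is only a possibility, but nothing you describe excludes it. Leaf extract is also dominated by Rubisco, whereas the shoot base is rich in nuclei and includes the tissue where height is determined. Sampling it kills the seedling, but with ten per line you can spare three.

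The other concerns are smaller. Hot SDS releases nuclear proteins and limits proteolysis, so nuclear isolation is unnecessary. Your seedlings are already known to carry the transgene, and pooling softens differences in dosage or silencing. A wheat protein that cross-reacts near 32 kDa would also appear in the nontransgenic siblings.

I would therefore use shoot bases. On day one, remove the roots, seed remnant and outer sheaths from three seedlings per line, and pool the bottom centimeter of each shoot, keeping the crown and apex. Treat the siblings identically. Grind in liquid nitrogen, add about 3 µl of reducing 2× Laemmli buffer per milligram, heat at 95 °C for five minutes and spin hard.

On day two, load about 15 µl per lane on a 15-well, 12% gel, which holds all twelve lines, the sibling control and a ladder. Transfer, confirm even loading with Ponceau, and incubate with anti-HA overnight for development on day three.

As a precaution, reserve the second blot for rerunning blank or faint lines that day, at a higher load beside a positive line, before discarding any. If every line is blank, suspect the assay and keep them all.

I expect a band near 32 kDa in several lines, at varying strengths. I am fairly confident in the shoot bases, and less sure that leaves would identify the same lines.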